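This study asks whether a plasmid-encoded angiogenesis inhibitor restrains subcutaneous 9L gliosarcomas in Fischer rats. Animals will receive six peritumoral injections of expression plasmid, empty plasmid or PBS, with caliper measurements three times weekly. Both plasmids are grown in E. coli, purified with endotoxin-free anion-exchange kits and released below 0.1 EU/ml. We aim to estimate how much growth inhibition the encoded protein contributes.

The primary contrast will compare growth curves between identically repurified plasmids, because immunostimulants invisible to endotoxin testing can slow tumors. Both will undergo three extractions with 0.03 volumes of TE-equilibrated Triton X-114 (mix, ice for 15 minutes, hold at 37°C for ten, spin at room temperature, retain the upper phase), followed by isopropanol precipitation.

Existing evidence is sparse and comes from mice. A rat pilot will therefore compare PBS with one empty-plasmid batch before and after extraction, matching dose and supercoiling. We will consider CpG sensing only for inhibition that survives extraction.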